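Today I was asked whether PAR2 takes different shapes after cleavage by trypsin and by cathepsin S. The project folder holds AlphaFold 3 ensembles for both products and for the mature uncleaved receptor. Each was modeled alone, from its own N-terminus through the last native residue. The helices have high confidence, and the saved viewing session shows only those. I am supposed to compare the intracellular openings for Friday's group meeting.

These coordinates come from predicting the whole chain together, so residues hidden in the viewer still helped position the helices. A low-confidence C-terminal tail can land in the effector cavity and favor opening, which I might wrongly credit to cleavage.

I'll unhide the tails and count insertions. Then I'll resubmit all three sequences, cut at one shared point just after helix 8, for 100 models each. Only a new prediction frees the helices from the tail's influence. Comparing 3.50 to 6.36 distances before and after will show that influence, and I'll present any remaining differences between forms as hypotheses.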